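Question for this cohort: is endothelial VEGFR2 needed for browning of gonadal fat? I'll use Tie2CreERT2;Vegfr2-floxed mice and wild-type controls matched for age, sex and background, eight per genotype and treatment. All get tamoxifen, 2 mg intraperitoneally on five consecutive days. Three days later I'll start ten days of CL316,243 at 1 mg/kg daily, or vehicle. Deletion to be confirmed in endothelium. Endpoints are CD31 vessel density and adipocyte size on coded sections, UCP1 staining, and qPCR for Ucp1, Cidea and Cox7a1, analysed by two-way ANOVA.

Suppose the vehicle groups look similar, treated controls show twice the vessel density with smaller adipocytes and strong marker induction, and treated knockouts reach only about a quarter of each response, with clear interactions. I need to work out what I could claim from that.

The obvious reading is that browning depends largely on endothelial VEGFR2. Could the knockouts just receive a weaker β3 stimulus? The receptor is on adipocytes, which this Cre does not target, deletion precedes dosing by only days, and the vehicle groups look alike. The dose is also near maximal, so losing three quarters of the response would take a large signalling defect that nothing here suggests. Any such change caused by the endothelial deletion would itself be part of the dependence.

The reading holds. With deletion confirmed, I can claim that endothelial VEGFR2 is required for most of the CL316,243-induced angiogenesis and browning in gonadal fat.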